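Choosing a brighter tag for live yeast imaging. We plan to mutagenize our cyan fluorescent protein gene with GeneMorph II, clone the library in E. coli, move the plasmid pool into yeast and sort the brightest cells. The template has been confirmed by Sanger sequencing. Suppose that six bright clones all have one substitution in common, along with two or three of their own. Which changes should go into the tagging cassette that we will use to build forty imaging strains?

Picking the most frequent substitution could leave you with forty strains that are no brighter than before. A mutation can dominate an error-prone PCR library before sorting, and then turn up in every bright clone while adding little. Settle the cassette as follows.

1. **Freeze some of the plasmid pool that goes into yeast.** This records what the sort started from. The template's sequence does not give you the library's frequencies.

2. **Sequence about four random clones from that pool, chosen without regard to brightness.** This step matters most for interpreting the winners. A neutral change at starting frequency f appears in all k independent winners with probability f^k. At 90%, it is in all six about half the time, however different their other mutations are.

3. **If the unsorted clones carry the substitution, treat it as probable background.** Look first at the changes that differ among the bright clones. Some will be passengers, so a useful lead is a group of different substitutions in one region that make a similar chemical change.

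4. **If none carries it, keep it on the shortlist.** The chance of detecting it in n clones is 1 − (1 − f)^n. Four clones catch a 50% variant 94% of the time but a 20% variant only 59% of the time, so read more clones if you want to say that sorting enriched it.

5. **Put each candidate, including the common one, alone into a sequence-verified parent.** Compare its brightness with that parent's in yeast under the same conditions. This separates its effect from those of its companions.

6. **Retest any unshared candidate that fails, this time in a parent carrying the common substitution.** Background is not necessarily neutral, and the candidate may need it.

7. **Build the cassette from changes that beat their matching parent.** Where a gain depends on the common substitution, put both into the cassette.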